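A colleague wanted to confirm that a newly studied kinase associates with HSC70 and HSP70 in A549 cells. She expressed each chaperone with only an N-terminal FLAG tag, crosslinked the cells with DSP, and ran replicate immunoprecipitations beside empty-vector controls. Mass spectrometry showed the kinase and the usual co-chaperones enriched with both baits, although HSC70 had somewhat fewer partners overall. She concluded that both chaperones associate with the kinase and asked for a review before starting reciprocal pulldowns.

Her conclusion is reasonable, and she should proceed. A weak HSC70 list is a warning when covalent capture relies on wild-type ubiquitin fused to the bait. Such a fusion can abolish nearly all HSC70 hits yet spare HSP70, probably through lysine 48-linked degradation, and both baits should then be rebuilt with K48R. Her baits carry only FLAG, and the covalent links come from a chemical crosslinker. There is no fused ubiquitin to cause that failure.

The ordinary checks are enough. She should confirm comparable bait recovery, verify that the kinase passes a 5% false discovery rate against the empty-vector controls, and make sure that several unique peptides support it across replicates. She can then immunoprecipitate the endogenous kinase alongside an IgG control and blot with antibodies that distinguish the two chaperones.

Her report should describe an association, since crosslinking also preserves indirect contacts. The modest gap in total partners does not undermine that finding, and her existing constructs are suitable for the remaining work.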